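When injury erases the signal by which cells are found, a survey overlooks those injured most. Cultures infected with a fluorescent, cell-fusing virus show this well. Dying cells go dark while some stay attached, and are scored as uninfected unless their clustered nuclei are sought separately. What remains visible is a flattering sample.

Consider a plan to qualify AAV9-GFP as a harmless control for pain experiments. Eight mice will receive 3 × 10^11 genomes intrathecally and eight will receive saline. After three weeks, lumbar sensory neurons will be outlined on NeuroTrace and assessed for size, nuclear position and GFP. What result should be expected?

The outlined neurons may well look reassuring, because retaining the stain is the condition for being examined. NeuroTrace corresponds to the culture's fluorescence, and a damaging vector could pass as inert. Unlike the dying cultured cells, however, the overlooked neurons can be found by their reporter.

At this dose, some intensely green neurons have no NeuroTrace signal, perhaps because protein synthesis is disrupted, and satellite cell nodules replace some neurons entirely. Search the GFP channel for unoutlined, nucleated cells of neuronal size and shape. If 180 outlines included 130 positives and the search added 20, transduction would rise from 72% to 150/200, or 75%. More important for this purpose, a tenth of the neurons would have escaped assessment. Before accepting the control, score neighbouring hematoxylin and eosin sections from both groups blind, from no lesions, through increased mononuclear cells, to nodules replacing neurons.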